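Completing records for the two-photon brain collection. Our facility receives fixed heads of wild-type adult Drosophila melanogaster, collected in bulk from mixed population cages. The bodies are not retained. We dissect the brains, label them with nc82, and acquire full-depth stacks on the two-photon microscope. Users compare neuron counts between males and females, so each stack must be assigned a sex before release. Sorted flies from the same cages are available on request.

Assign sex by looking at the ring, arch and lateral junction of the protocerebrum in unregistered slices. With training and good preparations, expect close to 100% accuracy. Relying on the better-known antennal lobe glomeruli gives many more errors because their sizes overlap between sexes.

1. Request sorted flies for separate training and test sets. Incubate all brains for two to three days at 4°C in primary antibody and again in secondary. Deep imaging cannot reveal tissue that the antibodies never reached.
2. Compare training males and females in single slices at corresponding depths. The relevant regions do not match standard compartments, so they must be learned by sight.
3. Examine the ring around the mushroom body peduncle, the arch crossing above the central complex, and their lateral junction. All are bulkier in males, and they come first because they carry the strongest signal.
4. Examine the pars intercerebralis region at the dorsal midline for further male enlargement. Overall, the male-enlarged regions differ by about 40%, enough to see directly.
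5. Treat large DA1 glomeruli and medial gamma lobe tips as secondary evidence of maleness. Give female-enlarged areas little weight, since they differ less and less reliably.
6. Complete the test set blind before releasing data. Visual accuracy has been established in only one laboratory, on confocal images, so it needs confirming here. Anything beyond a rare miss warrants reviewing landmarks, dorsal dissection damage and antibody penetration.
7. For unattended processing, nonrigidly register about 40 brains of each sex to a template built from both. Apply voxelwise t tests to Jacobian determinants, with a permutation threshold giving a brain-wide error rate of 0.05 to limit chance findings. Classify on summed volume in the male-enlarged mask, and validate on brains not used to make it.
8. Mark assignments as anatomical, because sex determination mutants can look unlike their chromosomal sex. Do not assume the same accuracy for other species or weak stains.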